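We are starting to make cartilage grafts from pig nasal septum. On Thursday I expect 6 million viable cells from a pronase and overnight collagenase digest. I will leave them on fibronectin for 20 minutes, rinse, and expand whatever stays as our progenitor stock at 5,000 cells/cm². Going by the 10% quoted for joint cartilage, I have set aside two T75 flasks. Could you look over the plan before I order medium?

Prepare for many more cells, and save the rinses. About half of fresh human septal cells can attach in 20 minutes, because fibronectin binding is not specific to progenitors. That evidence is thin, laboratories disagree, and pigs may differ, so treat it as a contingency until you have measured your first digests.

Multiply viable input by 0.55, allowing 0.35–0.70, and divide by seeding density. You could have 3.3 million cells, or 4.2 million at the top end. The latter needs 840 cm², so have twelve T75 flasks available, plus some for controls.

On Thursday, subtract the cells in the pooled supernatant and rinses from the input. Handling losses inflate this estimate, so confirm it under the microscope.

Expand attached, unattached and unsorted cells from several pigs to the same passage. Compare three-dimensional matrix production, collagens I and II, and bone, fat and cartilage differentiation. In humans, all three look alike in growth and standard stem cell markers, while findings on collagen and unattached cells' multipotency conflict. Unless attachment improves matrix, make your grafts from unsorted cells.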